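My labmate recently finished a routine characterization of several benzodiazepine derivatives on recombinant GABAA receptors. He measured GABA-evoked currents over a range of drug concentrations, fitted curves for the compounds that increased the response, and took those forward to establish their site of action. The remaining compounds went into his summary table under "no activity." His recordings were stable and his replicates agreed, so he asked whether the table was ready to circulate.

The table could describe a compound with two opposing actions as having none. Potentiation at the classical benzodiazepine site can hide inhibition elsewhere, potentially enough to remove about a third of the current once exposed. Suspect this most when the pendant phenyl ring has a 4′ halogen.

He should retest every "no activity" entry across roughly 1–3000 nM, with and without 3 µM flumazenil. He should use EC10 GABA, pre-apply the drugs, and establish that flumazenil abolishes diazepam potentiation. The revealing quantity is I(GABA + flumazenil + compound) / I(GABA + flumazenil), corrected against time-matched controls. Over at least four independent experiments, a concentration-dependent decline with a plateau confidence interval excluding 1 establishes inhibition.

Such an entry should read "no net modulation alone; inhibition unmasked by flumazenil, consistent with opposing actions." If neither curve moves, he can report no detectable modulation under these conditions and examine silent binding with diazepam competition. Support for cancellation is still narrow, but he can check whether receptors lacking a functional benzodiazepine site show inhibition without flumazenil.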